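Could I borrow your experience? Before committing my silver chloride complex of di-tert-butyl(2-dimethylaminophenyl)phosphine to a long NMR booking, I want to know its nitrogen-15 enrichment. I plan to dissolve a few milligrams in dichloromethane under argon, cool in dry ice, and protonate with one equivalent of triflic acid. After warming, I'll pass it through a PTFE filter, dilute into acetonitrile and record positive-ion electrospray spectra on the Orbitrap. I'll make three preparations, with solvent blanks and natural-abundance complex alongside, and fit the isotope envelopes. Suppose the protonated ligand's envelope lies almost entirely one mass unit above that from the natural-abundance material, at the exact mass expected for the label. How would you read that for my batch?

A shift of one mass unit could have several origins, so the exact mass matters. The protonated ligand, C16H29NP+, should appear near m/z 266.203, and its nitrogen-15 form near 267.200. Carbon-13 substitution would put the peak about 0.006 higher than that, and an extra hydrogen atom about 0.011 higher. These gaps are roughly 24 and 40 parts per million, well beyond normal Orbitrap mass error. Natural carbon-13 also gives a satellite of only about 17 percent and could not move nearly the whole envelope.

The chemistry of the preparation is the next concern. Triflic acid may release the ligand and precipitate silver chloride, which the filter then removes. That would matter if the goal were to characterize the intact complex, but the single nitrogen stays bound to its aryl and methyl carbons. There is no plausible route for it to exchange with acetonitrile under these conditions. Incomplete protonation, filtration losses or oxidation to the phosphine oxide would reduce the signal while affecting both isotopic forms almost equally, and the oxide lies sixteen units away.

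Observing the free ligand also raises the question of whether it represents the complex. It would mislead only if the sample contained a separate pool of ligand with different enrichment, and nothing described suggests one. The ligand ion is actually convenient, since it avoids the silver and chlorine isotope patterns.

Carryover of unlabeled material would lower the apparent enrichment, and the blanks check for it. Orbitraps can underreport very weak peaks, which limits fine distinctions such as 98 versus 99 percent, but cannot make a poorly labeled sample look almost fully labeled. The natural-abundance comparison supports both the assignment and the fit.

The result would mean, with high confidence, that the batch is highly enriched in nitrogen-15, at approximately the fitted value. The risk of an artifact is small, and the measurement and NMR booking can proceed as planned.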